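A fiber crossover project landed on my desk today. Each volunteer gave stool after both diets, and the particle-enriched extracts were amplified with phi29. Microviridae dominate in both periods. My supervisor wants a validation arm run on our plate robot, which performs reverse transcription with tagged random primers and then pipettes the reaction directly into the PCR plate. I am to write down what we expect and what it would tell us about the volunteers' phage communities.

First I need to know whether this arm could contradict the original. It has no second-strand reaction, which makes it look unfriendly to single-stranded genomes. Yet reverse transcriptase accepts DNA templates, and single strands can bind primers while duplexes stay shut. The robot also moves 4 µl containing 2.5 µM tagged primer into a 25 µl PCR. Multiplying 2.5 by 4 and dividing by 25 gives up to 0.4 µM, plausibly enough to tag the return strand.

My written prediction is therefore that Microviridae will stay about as dominant, perhaps more so. I will pair libraries by volunteer and diet period so that personal differences cannot pass for protocol effects. Published experience is limited and mixed, so one column of the plate goes first to check that prediction.

Even perfect agreement would leave abundance unsettled, since both workflows may favor the same genomes. For actual validation, I will add known amounts of single- and double-stranded control DNA to the extracts and divide their read ratio by their input ratio. A value well above one would reveal a preference for single strands.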